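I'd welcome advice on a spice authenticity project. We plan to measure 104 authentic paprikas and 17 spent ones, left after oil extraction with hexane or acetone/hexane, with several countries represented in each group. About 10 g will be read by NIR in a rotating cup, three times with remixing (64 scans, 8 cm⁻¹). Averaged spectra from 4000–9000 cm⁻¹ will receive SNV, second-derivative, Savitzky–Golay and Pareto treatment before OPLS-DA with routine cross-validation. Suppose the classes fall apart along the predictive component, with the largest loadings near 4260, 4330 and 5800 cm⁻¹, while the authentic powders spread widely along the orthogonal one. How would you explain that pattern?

The separation reflects the oil removed by extraction, while the orthogonal spread reflects natural variation among authentic paprikas.

The bands near 4260 and 4330 cm⁻¹ are C–H combination bands of fatty acyl chains, and the one near 5800 cm⁻¹ is a first overtone of C–H stretching. Both solvent systems strip out these lipids, so spent powders should absorb less at all three. Remember that a second derivative turns peaks into troughs when you read the loading signs.

With many more variables than samples, could OPLS-DA have manufactured the split? A chance fit would give scattered loadings and poor cross-validated prediction. It would hardly select three related bands of the very material you extracted, which makes up roughly a tenth of the powder. Averaging the replicates also keeps any one powder from appearing on both sides of a validation split.

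The orthogonal component collects systematic variation unrelated to class, most plausibly in cultivar, origin, moisture, drying and residual particle size effects. Authentic paprikas can differ widely in these and still be clearly distinct from defatted powder.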